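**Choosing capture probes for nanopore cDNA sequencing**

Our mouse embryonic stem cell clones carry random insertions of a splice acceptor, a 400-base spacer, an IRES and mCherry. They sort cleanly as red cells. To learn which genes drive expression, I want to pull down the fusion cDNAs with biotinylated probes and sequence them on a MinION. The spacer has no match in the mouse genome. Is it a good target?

Target the mCherry coding sequence instead. Splicing can bypass the designed acceptor for a cryptic one just before the reporter, leaving cells red although their transcripts lack both spacer and IRES. Spacer probes would miss those molecules and enrich any minority that spliced as drawn.

Select reads containing mCherry in either orientation, walk upstream until the cassette match ends, and map the sequence beyond it. Check that the join pairs a host donor with a position following a cassette AG. Evidence for this bypass is limited, but these junctions will show whether your vector does it.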